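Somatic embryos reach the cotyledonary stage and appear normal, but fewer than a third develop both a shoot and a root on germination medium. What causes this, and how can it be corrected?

The likeliest cause is incomplete maturation. Embryos can look finished before they have laid down reserves or switched from development to germination, so the fix usually lies before the germination medium. These are the causes to consider, in order, with starting rates to adjust for your species.

- Immature embryos stay translucent or green prematurely. Give them four to six weeks without auxin on 3 to 6% sucrose with 1 to 10 µM abscisic acid (ABA). Conifers usually need 20 to 60 µM, often with 5 to 7.5% PEG 4000 or firmer gel.
- Mature but dormant embryos are firm and opaque, yet do nothing. Dry them for three to seven days in an empty, sealed dish beside a little moist paper. For temperate species, also try four to eight weeks at 4°C.
- Auxin carryover can damage the shoot meristem, giving roots alone or callus. Shorten exposure to 2,4-D and add one to two weeks on hormone-free medium with 0.1 to 0.5% activated charcoal before maturation.
- Unsuitable germination conditions give stunted roots or glassy shoots. Use half-strength salts, 2% sucrose and vented, uncrowded vessels, with dim light for the first week.

The quickest way to tell these apart is to score the failures as root only, shoot only or neither, then cut a dozen lengthwise. A missing or disorganised shoot dome points to an early fault that germination treatments will rarely repair. Weak iodine staining suggests poor reserves in species that store starch.

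Next, compare your current method with ABA maturation, drying and both together. Use five dishes of ten similar embryos per treatment, and count those with a root and true leaves after six weeks on germination medium.

If intact shoot tips still stall, try 0.5 to 1 mg/L filter-sterilised GA3 or 0.1 mg/L BA. If roots stay weak or embryos keep budding new embryos, compare sucrose with glucose at 2 to 3% in the germination medium. Glucose curbs that budding and gives stronger taproots in black pepper, though some species prefer sucrose or maltose. Rootless shoots can often be rooted with IBA. If nothing helps, start a fresh line, since conversion often declines with prolonged subculture.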